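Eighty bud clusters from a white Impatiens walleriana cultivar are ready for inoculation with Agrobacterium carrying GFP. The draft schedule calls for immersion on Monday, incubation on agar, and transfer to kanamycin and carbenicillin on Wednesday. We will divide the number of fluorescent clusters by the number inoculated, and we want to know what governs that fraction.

Monday to Wednesday allows only two days of contact. A cluster fluoresces only after receiving T-DNA, and carbenicillin curtails delivery, so the fraction depends on when co-culture ends. For unknown reasons, these clusters need six or seven days, and two or three yield almost nothing. Contact time is limited by bacterial overgrowth, which depends on moisture. Reducing moisture therefore buys time, up to ten days. Replace the agar with filter paper holding about 40 µL of inoculation medium per 100 mm dish, and transfer on Sunday. Evidence is limited, so check against some Wednesday transfers.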